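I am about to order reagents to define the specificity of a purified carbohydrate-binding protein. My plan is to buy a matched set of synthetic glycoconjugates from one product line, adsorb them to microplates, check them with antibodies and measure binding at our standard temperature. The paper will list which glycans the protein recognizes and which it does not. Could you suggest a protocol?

Change the order so that each glycan arrives in two forms, on polyacrylamide and on human serum albumin, along with both unconjugated carriers. A uniform set can make specificity look too narrow, because your protein may fail on a presentation that antibodies detect perfectly well. The direct evidence is limited and favours neither carrier in general, so compare them yourself.

Note each product's structure, spacer and loading, and include precursor chains where available, since truncated epitopes can fail. Coat the paired forms at roughly 10 µg/ml, check the coatings, and titrate your protein at your standard temperature and at 4°C. Subtract each carrier's own background and rank glycans only within that carrier. Verify hits by soluble-conjugate competition, then seek corroboration on natural material, such as phenotyped saliva.

In the paper, accept reproducible, specific binding on either form and state the conditions. Describe disagreement between forms as presentation-dependent. Reserve "no detectable binding" for glycans that fail on both at both temperatures with sound controls. Leave a negative unresolved if only one form was available or natural material contradicts it.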